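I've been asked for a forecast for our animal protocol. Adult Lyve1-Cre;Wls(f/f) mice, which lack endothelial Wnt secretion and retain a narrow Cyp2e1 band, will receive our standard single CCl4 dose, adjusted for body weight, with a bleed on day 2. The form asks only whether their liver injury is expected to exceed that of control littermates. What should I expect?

Smaller mice might be overdosed by a fixed amount, but we dose by weight.

The natural argument is that less Cyp2e1 means less CCl4 activation and so less damage. That predicts an end result from an upstream marker, which runs high when the marker survives but a later requirement fails. It applies to this very line: the band suggests a thin cuff of necrosis, yet the mice can show no detectable injury.

To spoil my answer, though, that error would have to carry me across the boundary that the form asks about. The stain already puts mutants below controls, and correcting an overestimate only puts them further below. Mild injury and no injury earn the same reply, and I'm claiming nothing about repair.

I'll write that injury is not expected to exceed that of controls, and keep our standard dose, bleed and monitoring.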